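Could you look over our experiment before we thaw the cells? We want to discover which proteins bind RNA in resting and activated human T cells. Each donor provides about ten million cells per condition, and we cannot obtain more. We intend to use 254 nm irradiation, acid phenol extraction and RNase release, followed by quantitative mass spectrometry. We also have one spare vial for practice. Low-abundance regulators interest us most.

With so few cells, I would make mild formaldehyde your discovery crosslinker. UV recovers much less protein, probably because it couples only a small proportion of binders, so rare regulators could go undetected.

1. Fix washed cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature. Add glycine to 125 mM for 5 minutes.
2. Isolate the interphase through three rounds of 1 mL TRIzol and 200 µL chloroform.
3. Precipitate with methanol and dissolve in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. Heat for 20 minutes at 95 °C.
4. Cool, then give 2 µg RNase A/T1 for two hours at 37 °C and 2 µg more overnight. Re-extract and precipitate the organic phase.

Spend the spare vial on matched formaldehyde, UV, uncrosslinked and no-RNase lanes, because selectivity is documented only for a few HEK293T markers. SRSF1 should require RNase, and actin and histone H3 should be undetectable. Discard glycoproteins from your hits. Fixation can also retain neighbors of true binders, so validate your leading candidates with UV.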